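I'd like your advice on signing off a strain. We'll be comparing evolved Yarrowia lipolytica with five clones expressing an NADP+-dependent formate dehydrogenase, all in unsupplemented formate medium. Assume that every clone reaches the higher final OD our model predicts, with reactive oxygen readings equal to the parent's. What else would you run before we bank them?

On those assumptions, you need nothing further. An antioxidant retest matters when an active enzyme gives no growth advantage, because oxidative stress can mask its contribution in formate-grown Yarrowia. Your clones would already be delivering the full predicted gain with no rise in reactive oxygen species. The effect of extra NADPH on those species varies from lab to lab, but your own readings would supply that check for these strains. Accept the ordinary growth comparison, keep the construct and bank the clones.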